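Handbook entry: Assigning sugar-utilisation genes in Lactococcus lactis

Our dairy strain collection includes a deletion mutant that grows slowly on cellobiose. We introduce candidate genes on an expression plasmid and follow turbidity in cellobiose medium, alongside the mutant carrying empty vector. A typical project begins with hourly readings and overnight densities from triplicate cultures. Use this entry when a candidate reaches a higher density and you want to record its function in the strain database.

Establish that the empty vector is harmless before crediting the gene. A vector can promote lysis by a resident prophage, and if cloning disrupts the responsible region, an irrelevant insert can look beneficial. Replication simply repeats that error.

1. **Widen the comparison.** Grow the candidate beside the plasmid-free mutant, empty vector, an unrelated insert and, ideally, an inactive candidate. Omit plasmid selection for the plasmid-free culture. This step matters most, because poor growth confined to the empty vector suggests false rescue.

2. **Read OD600 about every six minutes.** Inspect linear plots for early stalls or dips, especially below about 0.25. Regrowth conceals lysis from hourly and overnight readings.

3. **Repeat with glucose in complete medium.** Collapse despite a usable sugar points away from starvation.

4. **Look for phage.** Centrifuge samples taken near any stall and spot tenfold supernatant dilutions on a sensitive strain in soft agar. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Count viable cells too, since high titres can accompany nearly normal growth. A receptor knockout, where available, helps identify the phage, and sequencing can confirm the prophage.

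5. **Replace a harmful control.** Use an inactive insert or a cloning-site deletion. If the host has excisable resistance cassettes, test whether removing them helps. Any prophage remains, so confirm that the replacement grows like the plasmid-free host without collapsing.

6. **Score the candidate again.** Record complementation only for an advantage over validated controls that is specific to cellobiose. A transport annotation also needs uptake measurements.

The evidence for this artefact comes from one pairing, E. coli GR536 with pBAD30, and its mechanism is unknown. These checks will show whether it applies to our strain. Keep any empty vector that passes them.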